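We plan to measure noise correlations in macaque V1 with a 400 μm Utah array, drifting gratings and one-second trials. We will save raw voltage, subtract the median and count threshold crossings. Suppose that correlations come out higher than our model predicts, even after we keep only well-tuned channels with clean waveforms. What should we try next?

Both of your quality criteria judge channels singly, whereas your result concerns pairs. Instruments that each look healthy can still make their mistakes at the same moments, and simultaneous mistakes count as correlation.

Your electrodes pick up local background voltage that the array median cannot remove. It can carry several over threshold at once while leaving tuning and waveforms convincing. With Poisson-like counts, if a tenth of events are shared artifacts, a true correlation of 0.10 reads as 0.19. You might reject a sound model.

First find what fraction of each pair's crossings fall within ±0.5 ms, against a chance level of the partner's rate times 1 ms. If the excess is widespread, further pruning won't help. Go back to the filtered, median-subtracted voltage and whiten it across channels with ZCA. Use a first pass just to locate events over 3σ, leave these out when recalculating the covariance, and apply the resulting transform to the whole unwhitened record. Then threshold, initially at −6σ. The excess coincidences should mostly disappear. If rates drop too, match them before comparing correlations, since losing spikes also lowers the estimate.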